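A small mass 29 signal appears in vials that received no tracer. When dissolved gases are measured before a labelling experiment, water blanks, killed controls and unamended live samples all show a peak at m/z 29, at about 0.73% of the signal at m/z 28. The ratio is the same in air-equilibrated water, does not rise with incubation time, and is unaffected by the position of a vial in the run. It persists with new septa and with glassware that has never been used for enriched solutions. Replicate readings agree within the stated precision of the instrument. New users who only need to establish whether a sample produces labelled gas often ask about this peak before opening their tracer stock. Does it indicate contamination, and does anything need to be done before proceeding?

No, this is the natural ¹⁵N in ordinary nitrogen gas. About 0.366% of nitrogen atoms are ¹⁵N, and either atom in N₂ can be the heavy one, so the expected ratio of mass 29 to mass 28 is about 0.73%, just as observed.

Nothing needs cleaning or replacing, and the experiment can go ahead. Use the unamended or time-zero vials as the baseline, and look for a rise in the 29/28 and 30/28 ratios beyond replicate scatter. Both are worth following, because highly enriched tracer can put most of the labelled gas at mass 30.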